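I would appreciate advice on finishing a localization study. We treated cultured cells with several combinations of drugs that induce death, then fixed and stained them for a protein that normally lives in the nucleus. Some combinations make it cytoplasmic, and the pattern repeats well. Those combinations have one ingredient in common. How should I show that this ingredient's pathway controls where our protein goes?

Find out whether your protein leaves alone, since the common ingredient might simply promote general release from nuclei. Pick a soluble nuclear relative of similar size and image both proteins under every combination, matching cells, labeling and timing, and sampling before rupture. Compare each protein's cytoplasmic fraction with untreated replicates. Movement of yours alone supports selectivity relative to that relative, whereas movement of both means release is not specific to yours. One combination can be selective and another nonspecific, so pursue ingredients and pathways only where you have shown selectivity.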